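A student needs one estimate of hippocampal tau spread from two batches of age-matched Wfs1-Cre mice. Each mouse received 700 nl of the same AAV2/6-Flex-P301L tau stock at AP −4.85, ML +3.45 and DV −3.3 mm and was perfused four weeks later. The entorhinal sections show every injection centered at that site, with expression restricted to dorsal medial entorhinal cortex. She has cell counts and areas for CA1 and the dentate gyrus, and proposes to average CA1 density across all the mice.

Transferred tau appears where the axons of the expressing neurons end. Those neurons must both carry Cre and lie within reach of the virus, so the destination follows from the driver and the placement together.

At these AP and ML coordinates, DV −3.3 mm gives CA1-selective spread, whereas −3.7 mm gives dentate spread with weaker CA1 labeling, although the evidence for that shift is limited. If a fraction f of mice have ventral placements, the expected pooled CA1 density is

(1 − f) × D + f × V,

where D and V are the dorsal and ventral means. In a mixed cohort, the average would therefore partly measure surgical placement.

Here, histology places every injection dorsally, including its full extent. Thus f is zero, the expression reduces to D, and the student's average is the right one.

She should divide each mouse's tau-positive CA1 count by its CA1 area, then report the mean and confidence interval with the mouse as the unit. She can expect little dentate tau and has no placement groups to separate.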